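If you studied yeast meiosis, you'd expect a nucleus that stains brightly for RPA to contain plenty of trimmed DNA ends, since RPA binds the single strands that trimming exposes. But it also forms big clumps, even in mutants unable to trim. Nobody knows what they are, and total brightness includes them.

Now put a germ-free mouse in a body composition scanner. Its caecum, a pouch of the gut, is huge, and a variable share of the contents gets read as fat. Calibrating the machine won't help. You see what these have in common: something unintended produces the very signal we rely on.

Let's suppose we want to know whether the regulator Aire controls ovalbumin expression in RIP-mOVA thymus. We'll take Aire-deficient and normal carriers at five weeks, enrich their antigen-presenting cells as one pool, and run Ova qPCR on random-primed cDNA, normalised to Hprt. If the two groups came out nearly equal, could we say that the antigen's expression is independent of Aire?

Ask what goes into that number. A reading with several sources overstates the one you care about, and can stay high while that one falls. Equal scans can hide a leaner mouse. Here, random primers copy both the message and any antisense RNA, which would be our clumps or our gut contents. Epithelial message could collapse with little change in the total, and we would wrongly dismiss Aire.

So no, we couldn't say it. You may object that the insulin promoter confines the signal to mature medullary epithelial cells. In RIP-OVAhi, that is the pattern. In RIP-mOVA, ordinary qPCR picks up several presenting subsets, including dendritic cells. That may be antisense, or it may be true expression, and you have to check your own line, one strand at a time. Sort the populations, with nontransgenic counterparts. Copy sense RNA with the reverse primer and antisense with the forward primer, and measure self-priming with no primer. Validate that assay, then compare sense copies between genotypes within each population.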